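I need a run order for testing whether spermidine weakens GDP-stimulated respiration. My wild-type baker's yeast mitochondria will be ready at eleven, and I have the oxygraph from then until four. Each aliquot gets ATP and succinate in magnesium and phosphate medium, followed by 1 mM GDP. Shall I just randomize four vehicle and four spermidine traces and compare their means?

Randomizing all eight would leave one group holding the first trace, where stimulation can reach about 2.3-fold before settling near 1.25-fold for hours. That alone could fake an effect.

At eleven, record an untreated GDP trace and report it separately. From 15–30 minutes later, repeat vehicle until two successive increments, each the GDP rate minus baseline, agree within your usual error. Then interleave spermidine and vehicle in balanced order, average only those, and finish with vehicle. Keep these checks, since the pattern rests on one laboratory's strain and waiting alone may not suffice.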